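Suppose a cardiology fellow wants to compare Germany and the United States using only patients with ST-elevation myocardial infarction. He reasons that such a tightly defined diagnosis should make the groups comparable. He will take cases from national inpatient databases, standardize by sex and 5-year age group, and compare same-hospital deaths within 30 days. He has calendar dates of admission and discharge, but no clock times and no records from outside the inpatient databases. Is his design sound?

**1. He should first remove same-day stays from both countries. Why?**

His design is unsound as it stands. U.S. inpatient databases leave out people who die in the emergency department before admission, whereas Germany counts those deaths. Narrowing the diagnosis does not restore them, so Germany is still penalized. Without emergency records, he must make the comparison fairer by trimming the earliest deaths on both sides.

**2. How does he calculate the new rate?**

He uses (D − D0)/(N − N0). N and D are inpatient cases and deaths, N0 is the number of stays admitted and discharged on one date, and D0 is the deaths among them. Overnight stays remain, even if shorter than 24 hours. His standardization is unchanged.

**3. How should he read the result?**

The German-to-U.S. ratio falls in ST-elevation infarction, much as it does when the missing deaths are added. However, the exclusion discards over a quarter of all heart attack deaths where recording is complete, so it understates absolute mortality and could conceal differences in early care. He should give both ratios and draw no verdict on care quality from them alone.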